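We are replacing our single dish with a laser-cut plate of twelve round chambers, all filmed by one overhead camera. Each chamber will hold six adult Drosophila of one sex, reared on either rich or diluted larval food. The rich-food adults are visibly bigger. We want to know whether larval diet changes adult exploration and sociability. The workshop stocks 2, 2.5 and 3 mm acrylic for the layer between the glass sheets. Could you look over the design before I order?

Order the 3 mm sheet, because that layer sets the headroom. A thinner one would reduce overlaps, but at 2 mm flies take more crooked paths and meet fewer partners. Female locomotion suffers more than male locomotion, probably through body size, so your bigger flies could show a "diet effect" that is really confinement.

That size explanation is unproven, and 3 mm may not be enough for very large adults. Cut a taller plate too, watching for parallax, and run independent replicates of every group in both. For each metric, calculate d = (lower-plate mean − taller-plate mean) / the larger standard deviation. Magnitudes around 0.2 are small and around 0.8 are large. Regress rich-food d on diluted-food d within each sex, separately for locomotor and social metrics. A slope far from one suggests unequal sensitivity.

Keep one diet per chamber and use each chamber's average as one observation, which makes identity swaps matter little. Verify this by correcting a few recordings. Light the plate evenly with visible light, and report wall and central zones separately.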